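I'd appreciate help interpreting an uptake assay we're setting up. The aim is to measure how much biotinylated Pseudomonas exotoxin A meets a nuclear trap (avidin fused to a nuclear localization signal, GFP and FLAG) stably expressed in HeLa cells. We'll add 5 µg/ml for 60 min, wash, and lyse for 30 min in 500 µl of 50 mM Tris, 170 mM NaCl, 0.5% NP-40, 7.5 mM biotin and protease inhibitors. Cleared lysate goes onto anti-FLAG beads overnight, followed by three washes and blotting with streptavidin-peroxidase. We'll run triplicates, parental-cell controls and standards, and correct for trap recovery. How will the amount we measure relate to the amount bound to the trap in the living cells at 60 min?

Avidin binds biotin so tightly that toxin reaching the trap in a living cell effectively stays there, and the FLAG tag lets you recover the complex. The assay therefore works provided that complexes neither form nor fall apart to any great extent after lysis.

New binding is the possibility most worth weighing. Detergent releases toxin from endosomes and the cell surface, probably far more than ever reached the nucleus, and mixes it with unoccupied trap. However, 5 µg/ml of a 66 kDa protein is only about 75 nM, so 7.5 mM biotin would be in roughly 100,000-fold molar excess even if the lysate held toxin at the full dosing concentration. After washing, the excess is much greater. Several biotins per toxin molecule would barely dent that margin. Because the free biotin arrives with the detergent, it fills vacant sites almost immediately, leaving negligible opportunity for released toxin to bind.

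Nor should that biotin strip off much toxin that was already bound. It can only take a site once the occupant leaves, and dissociation from avidin typically takes many days or longer, even allowing for conjugates being held somewhat less tightly than free biotin. An overnight incubation in the cold should lose little. The free biotin is then washed away or separated on the gel, so it won't block streptavidin detection, while the toxin keeps its covalently attached label.

Incomplete extraction and capture reduce the trap and its cargo together, which your recovery correction handles as long as it refers to total cellular trap. The parental cells show how much toxin sticks to the beads independently of the trap.

After background subtraction and recovery correction, with bands in the linear range of your standards, the measured amount should closely match what was bound in the living cells at 60 minutes, within ordinary blotting error.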